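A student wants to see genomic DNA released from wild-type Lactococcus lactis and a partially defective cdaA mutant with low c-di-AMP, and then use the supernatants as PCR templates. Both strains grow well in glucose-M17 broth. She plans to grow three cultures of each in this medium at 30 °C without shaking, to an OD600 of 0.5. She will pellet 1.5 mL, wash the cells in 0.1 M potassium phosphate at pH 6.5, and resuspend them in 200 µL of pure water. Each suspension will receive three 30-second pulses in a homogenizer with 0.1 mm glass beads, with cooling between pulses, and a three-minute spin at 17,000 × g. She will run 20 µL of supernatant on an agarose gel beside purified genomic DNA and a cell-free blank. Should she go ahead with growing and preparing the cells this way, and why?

Low c-di-AMP changes how a bacterium handles water. This messenger restrains the uptake of potassium and compatible solutes, so a cdaA mutant tends to have higher internal pressure and may burst more readily than the wild type. We should therefore follow the cells through the procedure and consider where DNA might be lost.

Growth is the first possibility, since rich media can be hard on cells severely short of c-di-AMP. However, this mutant is only partly defective and grows well in glucose-M17. Static culture at 30 °C suits Lactococcus, and harvesting at an OD600 of 0.5 should provide plenty of growing cells from both strains.

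The wash matters because its liquid is thrown away. Washing in water could burst some mutant cells and discard their DNA, but 0.1 M potassium phosphate provides considerable osmotic support, making a large loss unlikely. Pure water comes only at the next step. If the mutant bursts then, its DNA stays in the liquid she will collect.

The wild type will probably withstand water because of its thick wall, but the glass beads should break both strains. This would spoil an experiment on spontaneous lysis, since mechanical breakage would hide the mutant's fragility. Her stated aim, though, is to see DNA and amplify it, and for that she wants both strains opened.

Will there be enough? Her pellet should contain several hundred million cells, each with at least one chromosome weighing nearly three femtograms. That gives roughly a microgram or more of DNA. She loads a tenth, so even partial breakage should put tens of nanograms in the lane, enough to see. The beads will shear it, and she may find a smear with RNA lower down, but the fragments should comfortably exceed an ordinary PCR target. Cooling limits damage, washing removes inhibitory medium components, and the spin clears debris while leaving DNA in solution.

She should go ahead as planned. It is very likely that both strains will yield visible DNA and usable PCR templates.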